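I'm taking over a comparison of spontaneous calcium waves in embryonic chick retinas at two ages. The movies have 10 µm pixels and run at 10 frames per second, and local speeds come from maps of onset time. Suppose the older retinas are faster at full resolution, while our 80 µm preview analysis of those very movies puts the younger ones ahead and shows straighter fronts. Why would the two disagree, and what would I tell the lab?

A local speed belongs partly to its grid. No grid resolves detail below its spacing, and a gradient depends on the distance it covers. For cortical slow waves imaged with calcium indicators in anesthetized mice, coarsening alone can flip a ranking and yield fewer, more planar waves. That rests on limited data, and I need to check whether retina behaves likewise.

Even in cortex, the cause is open. Averaging may cancel gradients with different directions and make coarse speeds too high. Timing noise between close pixels may instead make fine speeds too low. So neither the detailed maps nor the straight fronts win by default.

Here is my order of work.

1. I'll build versions at 10, 20, 30 µm and so on to 80 µm, and use one pipeline on all of them. That separates spacing from any other shortcut in the preview.

2. On each, I'll detrend, filter in a band suited to retinal waves, z-score, find onsets and cluster them into waves, scaling the clustering parameters with pixel size.

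3. From onset times T, I'll get v = 1/√((∂T/∂x)² + (∂T/∂y)²), remembering that near-ties give enormous values. I'll score planarity by how well optical-flow vectors align.

4. I'll draw speed, planarity, wave count and interwave interval against spacing for both ages. This is the key figure, although it can't reveal true speed.

5. I'll repeat detection with local minima, in case the detector affects one age more.

6. If the gap changes, I'll pass artificial plane waves of known speed through everything, at 10 frames per second with each age's noise. If they mimic the drift, I'll suspect timing noise and try a spacing that recovers their speed first. If not, I'll lean toward real fine structure.

If spacing alone reproduces the flip, I'll tell the lab to report a scale-dependent ranking, with the range over which each age leads.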